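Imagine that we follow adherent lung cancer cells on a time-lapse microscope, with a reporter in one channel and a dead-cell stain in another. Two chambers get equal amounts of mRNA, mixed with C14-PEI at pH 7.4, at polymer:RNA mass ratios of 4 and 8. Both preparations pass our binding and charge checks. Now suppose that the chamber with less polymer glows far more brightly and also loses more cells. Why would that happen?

Those two chambers received very different particles. Ratio 8 gives diameters around 300 nm. Ratio 4 gives micron-sized aggregates, even with almost all the RNA encapsulated and a zeta potential near +40 mV. Your checks never asked about size.

Are the aggregates responsible? Probably, because extra polymer and acidic mixing each bring down size, toxicity and expression together. They might sink onto the cells and raise the delivered dose, or they might disrupt membranes and release RNA more readily after uptake. Either could be true, so don't count on dilution to make them act like dispersed particles.

What should you do? Measure diameter in buffer and medium, alongside viability, whenever you try a low ratio. If you find aggregates, go up in polymer. At ratio 8, expect viability above 80% and a signal roughly eightfold dimmer or more, with nearly every cell still expressing. Mixing ratio 4 at pH 5.4 also gives small, tolerated particles, but leaves you dimmer still. So load your chambers with ratio 8, and set the exposure for that signal.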